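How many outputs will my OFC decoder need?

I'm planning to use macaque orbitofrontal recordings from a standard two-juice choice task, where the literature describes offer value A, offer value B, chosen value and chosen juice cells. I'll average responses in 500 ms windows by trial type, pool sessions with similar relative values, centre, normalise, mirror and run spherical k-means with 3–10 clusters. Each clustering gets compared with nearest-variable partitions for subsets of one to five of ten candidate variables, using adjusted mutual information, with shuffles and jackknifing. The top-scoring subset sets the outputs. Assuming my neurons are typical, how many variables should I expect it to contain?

Four is the tempting guess, but your score rewards agreement between two partitions, which is different from counting the kinds of neuron present. What matters is how far apart those four variables lie after your preprocessing.

Across the usual trial types, offers run from mostly A to mostly B. Offer value A tends to fall along that sequence, offer value B rises, and chosen juice steps from one to the other. Centring and normalising remove baseline and gain, and mirroring makes the sign irrelevant, so these three end up near a common axis. Chosen value is roughly V-shaped, high at both ends and lower near indifference, and supplies a clearly different direction. You therefore have two well-separated families, one with finer structure inside it.

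Would adjusted mutual information favour that finer structure? It corrects for chance agreement, but gives no bonus for completeness. A two-variable partition competes using broad, easy boundaries, and can match about four mirrored clusters well. A four-variable partition needs about eight clusters, with k-means placing boundaries between strongly correlated templates just where your nearest-variable rule does. Noise in 500 ms responses, plus the blur from pooling slightly different relative values, will hurt that match more. Your range allows eight clusters, so the search limit is not the obstacle.

Shuffles and jackknifing won't change this much. They can show that a match exceeds chance and is stable, and a coarse description can satisfy both. What could change it is an offer set in which the two quantities vary independently, pulling the templates apart, but a standard design generally does that only weakly.

I would expect two variables, probably chosen value or a close relative, plus something along the A-versus-B axis. I'd put that at somewhat better than even, with three the next most likely. Don't let that winner alone fix your outputs, though: if you need the offer values separately, keep all four and judge them by held-out decoding.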